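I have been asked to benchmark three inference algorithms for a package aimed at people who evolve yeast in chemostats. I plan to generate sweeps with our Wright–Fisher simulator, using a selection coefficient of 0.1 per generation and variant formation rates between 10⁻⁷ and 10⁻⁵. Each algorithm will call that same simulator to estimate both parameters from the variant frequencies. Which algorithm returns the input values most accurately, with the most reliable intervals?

A hasty report would blame any high rate estimates on Wright–Fisher, or divide them all by four, and so excuse an algorithm that really does run high.

I can see the temptation. When chemostat dynamics produce a sweep with s around 0.1, a Wright–Fisher fit gets s right but puts the formation rate three to five times too high, even at the proper effective population size. That takes a difference between the process making the data and the model fitting them. Where will my data come from? They will come from the very simulator the algorithms call. Our users own chemostats, but no chemostat enters this benchmark, so an ordinary recovery test is what I need.

First, I will fix the population size, sampling generations and measurement noise, keeping them identical for generating and fitting.

Second, I will draw formation rates evenly on a log scale across the planned range, simulate sweeps at s = 0.1 and store the inputs. The test sweeps get their own random seeds and stay out of any training set.

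Third, I will give all three algorithms the same sweeps, priors and simulation budget, with priors wide enough to contain every true value comfortably.

Fourth, I will record the estimated rate divided by the true rate, the error in s, the width of each 95% interval and whether it contains the input. Width matters because a very vague answer can cover the truth every time.

Finally, I will rank the algorithms on error and coverage together. If one keeps overshooting while the others do not, I will look at its convergence and settings, and the overshoot will count against it.

I am going ahead with Wright–Fisher on both sides of the benchmark and scoring the estimates exactly as they come out.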